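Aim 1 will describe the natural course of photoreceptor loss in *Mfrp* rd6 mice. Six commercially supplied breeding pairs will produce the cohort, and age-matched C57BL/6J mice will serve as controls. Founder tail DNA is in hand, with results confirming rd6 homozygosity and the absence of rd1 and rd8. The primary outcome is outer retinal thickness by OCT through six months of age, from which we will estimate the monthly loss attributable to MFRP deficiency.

Sequence *Pde6b* exon 13 for rd10 (c.1678C>T) in every founder before pairing, and breed only noncarriers. Purchased rd6 stock can harbor this allele, at an unknown frequency, and the exon 7 rd1 assay cannot detect it. Two carriers yield about one-quarter homozygotes, whose outer nuclear layer disappears by six weeks, so including them would overstate the effect of MFRP loss.

First litters will undergo OCT at four and six weeks to catch mutations outside the panel. Detachment or severe thinning in a subset will prompt genetic investigation before any rate is estimated.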